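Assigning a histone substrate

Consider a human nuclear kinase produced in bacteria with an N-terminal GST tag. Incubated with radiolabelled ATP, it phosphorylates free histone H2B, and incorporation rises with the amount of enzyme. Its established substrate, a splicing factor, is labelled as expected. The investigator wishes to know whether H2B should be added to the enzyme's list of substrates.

Remove the GST and retest both proteins together. A fusion preparation may label an extra substrate while behaving normally towards the established one, so dose dependence and a positive control leave the question open.

1. Digest half the preparation and mock-treat the other half. Remove released tag and protease, and verify cleavage and integrity by staining a gel.
2. Add a small-tag version, preferably also one from another host, and a kinase-dead control.
3. Assay each on both substrates in the linear range, matching molarity, time and exposure.
4. For each active form, calculate R = (H2B signal − background) / (splicing factor signal − background).
5. Test nucleosomes, and titrate in parallel any kinase known to modify the same site.

A steady R with an inactive mutant supports direct phosphorylation in vitro, which should be reported with its relative efficiency. Disappearance of H2B labelling alone indicates dependence on the tagged preparation, although a more sensitive assay might find residual activity. Disappearance of both suggests damaged enzyme. Evidence for this artefact is narrow, and its frequency is unknown, so each enzyme needs its own comparison.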